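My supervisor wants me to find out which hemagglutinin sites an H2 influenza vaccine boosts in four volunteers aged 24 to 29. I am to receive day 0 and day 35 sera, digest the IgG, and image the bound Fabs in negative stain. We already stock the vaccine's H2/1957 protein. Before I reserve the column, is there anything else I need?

I need H1/NC99 too, to represent their earlier exposure. Serum Fabs from an H2-vaccinated adult can reveal a new site on H1 that stays undetected on H2. Only one epitope in one donor backs this, yet it means I cannot treat my H2 maps as the whole response. I will compare days 0 and 35 on each protein separately, following up new H1-only sites with quantitative competition on H1 to test for a rise. I am reserving sixteen column runs, and my report will call missing H2 sites undetected rather than unboosted.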